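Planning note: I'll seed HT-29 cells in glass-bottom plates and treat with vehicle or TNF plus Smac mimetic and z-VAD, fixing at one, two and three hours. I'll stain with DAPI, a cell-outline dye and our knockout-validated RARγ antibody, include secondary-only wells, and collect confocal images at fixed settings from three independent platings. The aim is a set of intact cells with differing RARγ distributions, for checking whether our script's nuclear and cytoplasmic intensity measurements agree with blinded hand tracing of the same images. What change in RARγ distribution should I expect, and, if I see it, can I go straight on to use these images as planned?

You should see mainly nuclear RARγ in vehicle cells. TNF, Smac mimetic and z-VAD drive necroptosis in HT-29, and my recollection is that some RARγ moves into the cytoplasm early in that response. I would therefore expect a rising cytoplasmic-to-nuclear ratio over your time course, with variation between cells, although I am less sure of the timing and size of the shift.

Dying cells could complicate that picture. By three hours some may swell, round up, rupture or detach, and swelling or leakage can change intensities without any regulated export. That would matter for a claim about mechanism, but you are asking whether two methods agree on the same pixels, and the cause of the distribution does not enter that comparison. Your earlier time points should supply intact cells, and DAPI and the outline dye let you recognize them and define compartments independently of RARγ.

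Nonspecific staining is covered by the knockout validation and secondary-only wells. Some nuclear light may spill into the thin cytoplasmic rim of an HT-29 cell, but confocal imaging limits this, and both methods receive the same image. If they disagree because they place that boundary differently, your comparison has found exactly what it was designed to find. Blinding keeps the tracer from following the script, while fixed settings and three platings give you comparable images with realistic variation.

The remaining way to fall short would be too narrow a range of distributions, and seeing the shift in intact cells removes that concern, whether or not I have remembered its timing correctly. If you see it, I can find no material risk to your purpose, so go straight on and use the images as planned.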